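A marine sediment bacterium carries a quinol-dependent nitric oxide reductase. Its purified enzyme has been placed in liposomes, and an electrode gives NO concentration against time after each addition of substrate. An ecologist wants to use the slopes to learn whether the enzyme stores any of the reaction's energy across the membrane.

Screen every ionophore on detergent-solubilised enzyme, then uncouple with a non-inhibitory protonophore alone. To see why, let the coupled rate be v. Removing the gradient multiplies it by R, while direct drug action multiplies it by f. The observed ratio is therefore vRf/v = Rf. Valinomycin can make f small enough to hide R. Detergent permits no gradient, so ionophore rate / solvent rate estimates your enzyme's f, although only roughly for membranes. Excess NO can also shrink the numerator preferentially, so read both slopes at one low concentration, around 5–10 µM.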